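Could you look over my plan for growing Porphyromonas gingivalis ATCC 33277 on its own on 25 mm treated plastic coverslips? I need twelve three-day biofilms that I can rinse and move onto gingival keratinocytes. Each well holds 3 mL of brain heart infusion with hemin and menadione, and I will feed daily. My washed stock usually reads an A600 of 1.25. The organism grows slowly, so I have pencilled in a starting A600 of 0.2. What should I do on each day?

Change the starting A600 to 0.01. A heavy inoculum helps a broth culture get going, but you need cells that stay attached. With this strain, denser seeding can give less biofilm or none at all, whereas 0.01 establishes well despite daily feeding.

1. At least 48 hours before seeding, put the supplemented medium in the anaerobic chamber to reduce. Time your anaerobic starter culture to be 48 hours old at seeding.
2. On day zero, wash the cells once in PBS, resuspend them in reduced medium and read the A600.
3. Calculate the stock volume as 0.01 × final volume ÷ stock A600. For 40 mL from a stock at 1.25, mix 0.32 mL with 39.68 mL of medium. Put 3 mL over each coverslip.
4. Incubate anaerobically. On days one and two, replace about three-quarters of the medium, or 2.25 mL per well.
5. At 72 hours, rinse once, gently, in PBS and transfer the coverslips.

The decline with heavier seeding is an unquantified observation from one laboratory, and its cause and threshold are unknown. Before committing your keratinocytes, compare 0.003, 0.01, 0.03, 0.1 and 0.3 using three independent cultures. Choose by the crystal violet retained after rinsing, subtracting the value for a coverslip kept in medium alone. Cross-check with species-specific qPCR, bearing in mind that it also counts dead cells and extracellular DNA.

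If a coverslip comes out bare, look at its well. Cloudy medium suggests that the cells grew without attaching, so try fewer cells before you try more. Clear medium suggests that they never grew, so check viability and anaerobiosis. Repeat the density comparison if you later change the strain, medium, surface or duration.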